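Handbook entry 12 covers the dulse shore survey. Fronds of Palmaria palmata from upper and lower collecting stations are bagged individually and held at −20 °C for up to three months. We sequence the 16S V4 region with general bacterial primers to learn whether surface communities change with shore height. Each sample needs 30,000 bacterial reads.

1. Cut 3 g of thawed frond into even pieces, excluding holdfasts and growing regions. Avoid swabbing or grinding, which releases chloroplast DNA that our primers amplify.
2. Submerge in sterile phosphate-buffered saline containing 1% BFR Peroxyvir, and shake at 180 rpm and 25 °C for two hours. Its detergents and enzymes free bacteria that buffer alone leaves attached.
3. Spin for 15 minutes at 300 × g and save the liquid, so algal fragments are gone before lysis.
4. Spin that liquid for 10 minutes at 10,000 × g and 4 °C to collect the bacteria.
5. Extract the pellet with GeneJET Genomic, because bead-beating kits tend to return more chloroplast reads. Include reagent blanks to reveal contamination.
6. Sequence triplicate pieces first and check their agreement, since support for this procedure comes from few seaweeds and does not establish true abundances.
7. Divide the bacterial read target by (1 − f), where f is the pilot's chloroplast fraction. Red algae may still lose around two-fifths of reads, which would mean ordering 50,000.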